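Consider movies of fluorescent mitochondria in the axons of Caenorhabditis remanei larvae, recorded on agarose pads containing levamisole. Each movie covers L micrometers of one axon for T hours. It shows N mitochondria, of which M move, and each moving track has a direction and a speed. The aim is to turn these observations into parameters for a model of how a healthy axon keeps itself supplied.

Begin with what produces a track. A mitochondrion must be mobile, and it then travels at some speed v. The fraction f = M/N describes the first property, and v describes the second. Flux per hour per 100 μm is J = 100M/(TL).

Immobilization can alter each property separately. Suppose a drug multiplies f by a and anterograde v by b. For 3 mM levamisole in C. elegans touch neurons, a is roughly 2, even within one device, while b is roughly three quarters. Because these lie on opposite sides of 1, no common factor corrects both, and averaging more movies removes neither bias. These sizes have narrow support and no known mechanism, so C. remanei needs its own calibration.

Let f₀ be the fraction under a drug-free microfluidic membrane, and let m be the effect of substituting a pad. Assuming the effects multiply, the membrane gives f₀, membrane plus drug gives a × f₀, and pad plus drug gives a × m × f₀. Three unknowns require three groups.

1. Prepare all three with stage-matched larvae and constant device pressure. Where the single treatments differ, agreement between the drugged groups implicates the drug. Agreement between the membrane groups implicates mounting.

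2. Since M also depends on detection, fix the region, duration, and threshold, such as at least 0.6 μm over five frames at three frames per second. Confirm that jitter stays below threshold and faint movers are equally detectable throughout.

3. Calculate f, J, and v per animal, separating J and v by direction.

4. Compare fractions by analysis of variance with corrected pairwise tests. Start near 15 animals per group, and size the noisier flux comparison from pilot variance.

5. Give the model drug-free motility and turnover values, remembering that restraint may itself matter. Where drug is unavoidable, match dose and exposure, and never pool with untreated movies. Recalibrate for each new cargo, dose, or drug, especially azide.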